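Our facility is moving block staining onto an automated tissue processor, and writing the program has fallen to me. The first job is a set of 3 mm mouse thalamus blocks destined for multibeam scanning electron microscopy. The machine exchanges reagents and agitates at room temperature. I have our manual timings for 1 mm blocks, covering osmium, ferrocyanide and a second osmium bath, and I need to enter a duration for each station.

Tripling the depth suggests multiplying everything by nine. That gives me a starting estimate for osmium, but ferrocyanide can extract deposited osmium from the outer tissue while the interior is still waiting, whether a machine or a person changes the liquid. Very long soaks can destroy the block, yet keeping 90 minutes risks a gradient.

I cannot simply program a 12-hour ceiling either. Labs disagree about damage, and 17–22 hours with further osmium afterwards can work well for 2 mm brain. Mine are larger.

If I find a validated protocol for this size, I will copy every station, including its temperature. Failing that, I will verify that osmium reaches the middle, then run spares through buffered 2.5% ferrocyanide for 1.5, 6, 12, 18 and 24 hours, leaving downstream stations unchanged.

Electron micrographs of rim and centre will decide. A bleached or crumbling rim, or halos around vessels, argues for less time, and dim central membranes argue for more. I will save the shortest adequate setting and make sure the processor never parks samples in ferrocyanide.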